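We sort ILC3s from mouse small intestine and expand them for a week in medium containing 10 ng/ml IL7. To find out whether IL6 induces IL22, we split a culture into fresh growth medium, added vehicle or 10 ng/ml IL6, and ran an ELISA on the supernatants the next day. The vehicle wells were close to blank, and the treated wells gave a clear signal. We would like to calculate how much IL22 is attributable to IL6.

Start with what contributes to a well's reading. Let b be basal output, s the effect of IL6 alone, m the effect of IL7 alone, and x whatever extra appears when they act together. The four possible conditions give these means:

- Neither cytokine gives b.
- IL6 gives b + s.
- IL7 gives b + m.
- Both give b + s + m + x.

Your growth medium supplied IL7 everywhere, so you measured the last two. Their difference is s + x. The nearly blank control shows that b + m is small, but places no limit on x. IL7 can induce almost no IL22 itself and still amplify IL6. Evidence for this is limited to a mouse lymphoma line, so x needs measuring in ILC3s.

Solving for it requires the two missing conditions.

1. Wash the cells thoroughly, and prepare both cells and stimuli in IL7-free medium.
2. Plate 0, 1, 10 and 50 ng/ml IL6, each with and without 10 ng/ml IL7. The lower doses matter because saturation can conceal x.
3. Give each arm a positive control of 10 ng/ml IL23. In quadruplicate, this makes 40 wells.
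4. At 24 hours, measure IL22 and count live cells in each well.
5. For each dose, calculate A = IL6 alone − vehicle, which equals s, and B = both − IL7 alone, which equals s + x. Thus x = B − A.

A answers your question. A positive x across independent sorts indicates a more than additive response.

However, a well's output is cell number times output per cell, so death without IL7 can also make x positive. Repeat the arithmetic per viable cell and confirm that deprived cells respond to IL23. If they are failing, shorten the assay or use the lowest IL7 dose that sustains them, reporting the result as conditional on IL7. Finally, washing may leave earlier priming intact, and a negative at 24 hours does not exclude synergy at 48.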